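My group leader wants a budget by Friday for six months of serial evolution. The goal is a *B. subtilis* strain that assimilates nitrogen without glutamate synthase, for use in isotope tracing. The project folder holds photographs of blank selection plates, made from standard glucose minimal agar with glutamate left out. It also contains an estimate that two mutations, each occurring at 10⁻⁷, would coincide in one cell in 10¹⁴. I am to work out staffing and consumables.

The whole expense rests on those blank plates, and they cover just one ammonium level. That level was chosen for cells with an efficient pathway. Reverse flux through aspartase takes several times more. With enough ammonium, losing the repressor AnsR may be sufficient to get started, and a second mutation can follow. The 10¹⁴ figure would then be irrelevant.

I will cost a short plate experiment first and make the six months conditional on it.

1. The main medium will be glucose minimal agar containing 134 mM ammonium sulphate and 74 mM urea. For comparison I need the old recipe, the old recipe plus urea, and raised ammonium sulphate alone.

2. I need about 10⁷ washed cells per dish and at least eight days of incubator space at 37°C. Sequencing must cover early and late colonies, with enough depth to spot amplifications. Rich medium for the isolates needs added glucose in case they have lost fumarase.

3. Should these dishes also stay bare, the next purchase is more substrate, within what the wild type tolerates. Bigger populations and serial passage come afterwards. Any failure gets reported for those concentrations only.

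4. I must allow for constructing single and combined mutants and comparing their growth rates with the wild type across about 0–300 mM ammonium. I expect the aspartase route to do best somewhere around 150 mM, and the curves will guide the tracing medium. A finished strain growing on the old agar would not vindicate the old selection.

5. The last item is a repeat selection with aspartase deleted. If suppressors vanish, they rely on that route under these conditions, which we need to know before interpreting labelling.

I cannot promise success in our background, where another step could be limiting. Still, the initial plating takes under two weeks and could remove most of the budget.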